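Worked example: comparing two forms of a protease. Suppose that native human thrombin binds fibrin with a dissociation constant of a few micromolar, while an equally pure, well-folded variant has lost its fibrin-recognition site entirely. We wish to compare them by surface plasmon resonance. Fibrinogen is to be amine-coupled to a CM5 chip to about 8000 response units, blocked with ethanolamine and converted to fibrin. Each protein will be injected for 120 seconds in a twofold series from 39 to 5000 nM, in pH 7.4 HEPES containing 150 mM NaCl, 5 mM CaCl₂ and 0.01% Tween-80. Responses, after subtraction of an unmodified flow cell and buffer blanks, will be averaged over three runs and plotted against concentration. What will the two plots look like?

Surface plasmon resonance reports mass accumulating near the chip. Thrombin binds and leaves fibrin quickly, so each 120-second injection should reach a plateau described by R = Rmax × C/(Kd + C). Thrombin is about 37 kDa and fibrin about 340 kDa, so one thrombin per immobilised molecule would give roughly 900 response units, although coupling will obscure some sites.

The unmodified cell corrects for bulk refractive index and sticking to dextran, but not for indiscriminate sticking to protein. Could that make the variant look like a binder? It would have to contribute hundreds of units to rival the specific signal. At 5 µM, however, thrombin is only about 0.2 mg/mL, physiological salt screens weak electrostatic attraction, Tween suppresses hydrophobic adsorption, and both proteins are well folded. Any residual sticking should be small and similar for the two, leaving their difference intact.

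The native thrombin plot will therefore rise almost linearly at low concentrations and then bend, reaching probably several hundred response units. Taking Kd as 3 µM for illustration, occupancy will be about 1% at 39 nM, 29% at 1250 nM and 63% at 5000 nM, so the curve will still be climbing at the last point.

The variant plot will stay close to baseline, with at most a shallow rise at the highest concentrations. Native thrombin will yield an approximate micromolar Kd, while the variant will bind too weakly for one to be fitted.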